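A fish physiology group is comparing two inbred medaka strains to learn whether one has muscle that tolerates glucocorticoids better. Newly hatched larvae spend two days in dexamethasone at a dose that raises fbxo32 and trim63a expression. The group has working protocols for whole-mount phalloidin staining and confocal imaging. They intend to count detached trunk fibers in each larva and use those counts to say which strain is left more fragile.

A detached fiber appears in an image when the force on it has, at some point before fixation, exceeded what its attachment could bear. Each count therefore reflects both strength and load.

Suppose the drug lowers strength more in one strain. If the larvae mostly rest, load may stay below even that reduced strength. Both strains then score zero, and direct fixation makes them look equal. To separate them, load must rise enough to break weakened attachments while sparing healthy ones. Heat stimulates swimming and can supply that load. It must come after the weakening and before anesthesia, which stops movement.

This reasoning gives the procedure.

1. Since drug and heat could each cause damage, divide each strain into drug and vehicle, with and without heat. Use at least 20 larvae per group across three independent experiments. Avoid warming before dosing, which can protect fibers.
2. Find the useful load in a pilot. The zebrafish starting point is 39 °C for one hour, but evidence is limited and medaka may respond differently. Seek mild damage in a treated reference strain and nearly intact vehicle controls. Shorten the exposure if larvae die or all groups tear badly. If none tear, reconfirm gene induction in unheated siblings first.
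3. When dosing ends, heat the larvae awake in matched volumes for matched times, with a thermometer in the medium. Leave controls at rearing temperature. Verify similar swimming, because counts reflect strength only when loads are comparable.
4. Record deaths, anesthetize in 0.2 mg/mL tricaine, and promptly fix in 4% paraformaldehyde for at least 18 hours at 4 °C.
5. Stain, then count curled, retracted fibers without knowing the group. Compare classes of 0, 1–6, and 7 or more by chi-square test, or an exact test for sparse tables.

Damage after heat and vehicle signals fragility unrelated to the drug. The mechanical account is an inference, and heat also destabilizes proteins, so the quantity measured is susceptibility to detachment under heat challenge.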